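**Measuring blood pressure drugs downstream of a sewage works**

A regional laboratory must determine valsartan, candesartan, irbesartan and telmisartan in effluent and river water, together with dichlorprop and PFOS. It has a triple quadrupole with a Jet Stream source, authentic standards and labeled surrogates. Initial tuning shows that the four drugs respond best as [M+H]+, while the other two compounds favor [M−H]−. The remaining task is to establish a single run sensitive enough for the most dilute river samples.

Most analysts would begin with 0.1% formic acid, reasoning that protonated ions need an acidic eluent. For most sartans on this source, however, it yields only about a tenth of the response available with 1 mM ammonium fluoride. Although fluoride is known as a negative-mode enhancer, phenoxy herbicides and perfluorinated acids change by only some 20–40%. Develop the method as follows.

1. Prepare 1 mM ammonium fluoride as the starting eluent, with formic acid eluent as a separate reference. Fluoride is toxic and should not be mixed with acid. Examine both polarities.
2. Use a 5–10 ng/mL standard for 2 µL injections. Its response must remain linear after rising tenfold or more, or saturation will mask the benefit.
3. Acquire replicates in each eluent, flushing thoroughly at the change. Use wide acquisition windows, because retention depends on pH.
4. For each compound, compute gain = mean area with fluoride / mean area with formic acid.
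5. Select the additive according to the compounds most affected, normally the sartans. Measure dichlorprop and PFOS in negative mode within the same run.
6. Verify better detectability by locating the concentration at which the weaker transition gives a signal-to-noise ratio of 10. A few tenths of a nanogram per milliliter is a reasonable goal for sartans.
7. Load samples containing the surrogates at neutral pH onto a mixed-mode weak anion exchanger. Wash away neutrals and bases with methanol, then elute with ammoniated methanol.
8. Determine the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and keep the surrogates because suppression can survive cleanup.

The tenfold expectation rests on limited experience with one source design, and its mechanism is unconfirmed. Individual sartans may gain less, so repeat the comparison on each instrument. Do not assume a similar benefit for basic or neutral analytes.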